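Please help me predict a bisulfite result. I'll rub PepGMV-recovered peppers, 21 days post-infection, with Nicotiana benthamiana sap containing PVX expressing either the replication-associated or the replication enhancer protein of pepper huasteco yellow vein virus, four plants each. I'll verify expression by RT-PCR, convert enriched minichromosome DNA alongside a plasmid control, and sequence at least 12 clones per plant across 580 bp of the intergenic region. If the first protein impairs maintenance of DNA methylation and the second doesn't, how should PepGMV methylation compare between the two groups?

Bisulfite converts unmethylated cytosine so that it reads as thymine, while methylated cytosine still reads as cytosine. Each clone therefore records the methylation of one viral DNA strand, and your plasmid control checks conversion. In recovered pepper, the PepGMV intergenic region should start out substantially methylated. If maintenance is impaired, newly replicated copies will fail to regain those marks.

PVX infection could itself disturb silencing, but both groups receive the same vector in the same kind of sap, so that shared effect should not account for a difference between them.

PepGMV methylation should therefore be lower in plants expressing the replication-associated protein than in those expressing the replication enhancer protein, which should stay nearer the recovered level. Expect fewer retained cytosines, particularly at CG and CHG sites, and more lightly methylated clones. The loss will probably be partial, with its size depending on how much viral DNA replicates in PVX-infected cells before sampling. Calculate the percentage methylation for each plant and compare the four plants per group.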